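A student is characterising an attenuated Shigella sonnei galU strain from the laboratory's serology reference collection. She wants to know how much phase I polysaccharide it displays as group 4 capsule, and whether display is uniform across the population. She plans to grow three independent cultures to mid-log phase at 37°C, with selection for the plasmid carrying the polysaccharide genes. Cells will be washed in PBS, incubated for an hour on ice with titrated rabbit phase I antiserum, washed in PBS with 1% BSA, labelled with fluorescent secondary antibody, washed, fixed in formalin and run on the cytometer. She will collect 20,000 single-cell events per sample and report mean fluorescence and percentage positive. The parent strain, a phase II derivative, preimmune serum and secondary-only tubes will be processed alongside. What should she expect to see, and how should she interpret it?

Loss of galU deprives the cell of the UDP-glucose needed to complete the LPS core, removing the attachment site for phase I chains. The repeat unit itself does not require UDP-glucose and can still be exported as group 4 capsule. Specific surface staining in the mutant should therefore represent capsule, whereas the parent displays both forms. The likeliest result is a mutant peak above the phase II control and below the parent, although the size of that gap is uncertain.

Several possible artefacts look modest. Selection limits plasmid loss, for instance, and the negative controls cover nonspecific binding. The order of steps is more troubling, because it raises the question of whether the surface reaching the cytometer is still the one that grew in the flask. Polymer with no LPS anchor must survive three rounds of washing before anything fixes it.

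General principles cannot say how well it survives. The few experimental results available for this kind of strain suggest that live staining is often faint and variable despite capsule being present, and that dilute formalin applied beforehand gives a much stronger signal. Loss of loose polymer is the likely explanation, though it is unproven.

She should gently pellet part of each unwashed culture, fix it overnight in 0.5% formalin in PBS, and compare its staining with the live remainder, carrying the controls through both procedures. Provided fixation improves the signal and the negatives stay negative, the prefixed cells should supply her relative mean and her assessment of uniformity. A weak live signal cannot establish that cells lack capsule.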